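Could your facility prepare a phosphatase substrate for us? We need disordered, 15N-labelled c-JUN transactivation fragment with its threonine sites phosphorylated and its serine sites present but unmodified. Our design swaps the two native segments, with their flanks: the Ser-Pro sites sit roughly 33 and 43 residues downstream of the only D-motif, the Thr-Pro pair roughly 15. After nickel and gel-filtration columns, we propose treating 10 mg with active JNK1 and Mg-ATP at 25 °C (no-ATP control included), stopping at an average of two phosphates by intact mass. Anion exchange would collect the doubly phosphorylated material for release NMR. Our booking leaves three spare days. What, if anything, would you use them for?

Once JNK1 holds the D-motif, the disordered chain brings each site to the active centre at a rate that depends partly on distance. Placing the threonines about 15 residues away should help them, since that resembles the position of a fast native serine. But is distance all the kinase senses?

The serines have moved with their flanks, so they keep whatever local sequence advantage they had, although reports conflict on how much that counts against distance. At 33 and 43 residues they are also within reach, because JNK modifies the native threonines at comparable distances. Meanwhile, the first phosphate on the closely spaced threonine pair may alter how readily the second arrives. The swap could therefore bring the rates closer together without cleanly reversing them.

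Follow one chain through that reaction. It gains a threonine phosphate, and its next may well land on a serine. When the population averages two, the chains carrying exactly two could include six positional isomers. All have the same mass, and their charges are so similar that anion exchange cannot be counted on to separate them. The no-ATP control shows that modification needs ATP but says nothing about location. A mixture could pass every step until release NMR, with all 10 mg spent.

Would stopping earlier rescue it? That helps only if both threonines substantially outrun both serines, which is the unknown. Replacing the serines with alanine would violate your specification. Fortunately, the nitrogen label lets us follow individual sites through their amide shifts, given assignments for the swapped construct.

I would spend the spare days on a small NMR time course with about a milligram, at the intended kinase ratio and 25 °C, holding back the rest. If there is a window with both threonines nearly complete and the serines barely touched, we would scale up and quench at that point. If the serines rise alongside them, we would drop this route and rebook to make the segments separately, phosphorylating the threonine piece before ligating it to the unmodified serine piece.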